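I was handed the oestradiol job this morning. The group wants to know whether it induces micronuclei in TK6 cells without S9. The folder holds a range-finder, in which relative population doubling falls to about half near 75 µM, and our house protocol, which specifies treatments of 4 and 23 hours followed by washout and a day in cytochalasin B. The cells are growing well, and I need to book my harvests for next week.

Both house treatments could come out falsely negative, even at that toxicity. Oestradiol stalls cells in G1, and they may need longer to divide with it present, although that explanation is unproven. Recovery happens after washout, so it cannot replace exposure time.

I will keep both arms and run a third alongside them, with its own time-matched controls: 48 hours of oestradiol at closely spaced concentrations up to 75 µM, washout, then 23 hours in 4.5 µg/mL cytochalasin B. That means booking a harvest at 71 hours. I will write "negative" only if all three arms are valid and negative.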